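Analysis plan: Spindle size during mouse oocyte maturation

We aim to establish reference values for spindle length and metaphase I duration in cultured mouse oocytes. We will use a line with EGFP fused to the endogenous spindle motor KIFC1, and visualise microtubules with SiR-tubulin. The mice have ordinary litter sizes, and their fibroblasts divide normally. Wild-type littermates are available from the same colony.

Reference values will depend on first validating the fusion in oocytes. In fission yeast, a triple GFP tag on the related motor Pkl1 lengthens meiosis I metaphase and shortens the spindle, yet leaves growth, spore counts and mitotic spindle dynamics looking normal. Whether our fusion behaves similarly is an open question. If it does, litters and fibroblasts could look healthy while both reference values were biased.

1. We will begin with about 20 oocytes per genotype, drawn from several tagged mice and wild-type littermates. Medium, temperature, dye concentration and illumination will be identical.
2. We will compare spindle length and duration separately for assembly, metaphase and anaphase, accounting for the donor animal.
3. We will score collapse and protruding microtubules directly, extending to about 100 oocytes per genotype if occasional failures would affect our conclusions.

Abnormalities shared by both groups will prompt a review of the culture conditions, dye and normal oocyte morphology. A difference confined to tagged oocytes will restrict us to matching phases, unless another tag passes this comparison. If both groups look normal and agree, we will use the line throughout.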